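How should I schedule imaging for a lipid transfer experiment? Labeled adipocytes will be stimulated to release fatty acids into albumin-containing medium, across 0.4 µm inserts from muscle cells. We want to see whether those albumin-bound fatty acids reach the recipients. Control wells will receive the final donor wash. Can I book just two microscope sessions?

Leftover dye is the usual worry, but your wash control will reveal it. A subtler question is whether a barrier hides the cargo, much as intact bacteria in sputum probably shield their DNA from a removal column. Inserts can miss lipid transfer, possibly by holding back large vesicles or droplets, so an unknown carrier calls for unfiltered conditioned medium alongside.

That requires cargo too bulky for the pores. Yours rides on albumin, which is only nanometers across, and adipocytes releasing abundant fatty acids can give signal through these inserts. Go ahead without an extra arm. Book sessions at 6 and 24 hours, confirm internalization with confocal stacks, and accept a controlled positive as contact-free transfer.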